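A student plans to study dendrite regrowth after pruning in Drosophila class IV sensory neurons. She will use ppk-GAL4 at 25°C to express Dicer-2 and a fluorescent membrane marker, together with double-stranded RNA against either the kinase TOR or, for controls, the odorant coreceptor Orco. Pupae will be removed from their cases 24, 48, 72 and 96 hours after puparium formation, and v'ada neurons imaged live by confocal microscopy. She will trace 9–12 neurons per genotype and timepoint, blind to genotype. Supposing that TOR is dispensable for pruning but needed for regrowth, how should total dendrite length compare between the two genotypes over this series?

The series suits the biology, because v'ada survives metamorphosis, removes its larval dendrites during roughly the first day, and then builds an adult arbor over the remaining pupal period. The first timepoint therefore samples the pruned state, and the later ones sample regrowth.

One concern is that ppk-GAL4 is already active in larvae, so TOR knockdown may produce smaller neurons before pruning begins. That would confound the comparison if much of the larval arbor carried over. Since pruning is intact under your assumption, both genotypes should instead restart from very little dendrite, and the 24-hour measurement will show whether they do.

Another is whether knockdown lasts long enough, or dims the marker so much that fine branches are missed. The driver remains usable in these pupal neurons, and Dicer-2 strengthens the RNAi, so substantial recovery of TOR is unlikely. Reduced translation could lower fluorescence somewhat, but it would have to hide a large share of the arbor to mimic failed regrowth. She can check that terminal tips are clearly visible. Orco is a sensible control, since it has no expected role in these neurons and its hairpin engages the same RNAi machinery.

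She should see similarly low total dendrite lengths in both genotypes at 24 hours. At 48 hours regrowth will still be early, so any difference may be small. By 72 hours the controls should have extensive branched arbors, while TOR knockdown neurons should have markedly shorter, simpler ones, and the deficit should persist or widen at 96 hours. Some growth in the knockdown is likely because RNAi is incomplete. A shared low starting point followed by diverging curves is the expected signature of normal pruning with impaired regrowth.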